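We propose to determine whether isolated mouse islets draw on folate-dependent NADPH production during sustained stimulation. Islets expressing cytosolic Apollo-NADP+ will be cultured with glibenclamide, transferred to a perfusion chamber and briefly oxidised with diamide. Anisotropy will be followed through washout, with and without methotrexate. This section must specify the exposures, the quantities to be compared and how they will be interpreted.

The first stage will establish the inhibitor schedule. Islets from each mouse will be stressed for eight hours, allowing time for adaptation, and divided among vehicle, last-hour methotrexate and methotrexate throughout. Unstressed islets will be imaged alongside them.

A single co-treatment arm would be inadequate because, in embryonic zebrafish beta cells, it abolishes a plateau deficit that last-hour dosing exposes. That effect is established in the fish, and the three arms will show whether it extends to mouse islets.

Baseline, oxidation and washout will have separate fits, and recovery will be allowed to remain incomplete. We will calculate end-of-washout anisotropy minus end-of-baseline anisotropy, together with the half-time of each islet's own recovery. Both are needed, as half-time fails to register the deficit in zebrafish. Resting anisotropy and the size and rate of the diamide response will also be compared.

Absence of a plateau drop under both schedules will prompt checks of stress and delivery, followed by a trial of LY345899. A drop confined to the last-hour arm will lead us to adopt that schedule for the main study.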